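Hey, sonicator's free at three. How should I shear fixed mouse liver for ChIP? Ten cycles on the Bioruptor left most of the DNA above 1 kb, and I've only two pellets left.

Ten cycles is probably too few for liver. Run a time course on half a pellet, keeping the rest frozen.

Dounce in cold hypotonic buffer with 0.5% NP-40 and spin down the nuclei. Lyse for 10 minutes on ice in 50 mM Tris pH 8, 10 mM EDTA, 1% SDS and protease inhibitors, using at most 300 µL per 1.5 mL TPX tube. Sonicate on high at 4 °C, 30 seconds on and 30 off, taking 10 µL after 10, 20 and 30 cycles.

Reverse crosslinks, treat with RNase and proteinase K, and purify before running the gel, since crosslinked chromatin looks misleadingly large. Choose the fewest cycles giving 200 to 500 bp.

If it stays large, suspect overfixation and try micrococcal nuclease on fresh nuclei without SDS or EDTA, followed by brief sonication.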